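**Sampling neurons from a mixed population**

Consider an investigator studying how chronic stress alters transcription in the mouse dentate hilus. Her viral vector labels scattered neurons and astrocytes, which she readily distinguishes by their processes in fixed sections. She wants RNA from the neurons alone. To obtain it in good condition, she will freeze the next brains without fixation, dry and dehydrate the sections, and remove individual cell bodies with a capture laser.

Success depends chiefly on what holds the fluorophore in the cell. A freeze and thaw disrupts membranes, and free GFP is gone within minutes of air-drying, probably through leakage. Even a farnesyl anchor is insufficient. Nuclear labels can persist but reveal no processes.

The investigator should therefore express a fluorescent protein joined directly to a multipass transmembrane protein, without an intervening 2A or IRES. The common optogenetic constructs ChR2-YFP and eNpHR3.0-YFP both continue to outline somata and dendrites. Labeling roughly one cell in ten keeps those outlines separate.

Sections 10–12 µm thick are dried for five minutes, immersed for 30 seconds each in 75%, 95% and 100% ethanol, and cleared for one minute in xylene. Neurons are identified at about 40× and captured promptly. Because support for retention is qualitative, she should rehearse this sequence on her own unfixed tissue.

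An experiment requiring only somata may need no new construct. Soluble tdTomato or EGFP can suffice when tissue is embedded fresh and sections remain frozen until rapid dehydration. Retention varies between laboratories, so that handling should be piloted first.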